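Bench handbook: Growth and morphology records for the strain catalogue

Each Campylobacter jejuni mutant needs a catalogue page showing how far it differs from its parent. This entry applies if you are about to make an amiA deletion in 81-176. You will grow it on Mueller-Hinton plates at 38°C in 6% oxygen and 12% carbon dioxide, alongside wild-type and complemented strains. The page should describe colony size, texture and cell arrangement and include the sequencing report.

1. Number every restreak. Passage speeds this mutant's growth and removes its longest chains, according to bench observations and images, though not counts.
2. Examine the earliest isolates at 24 hours, since later cultures understate the defects even with clean sequencing. Note growth and texture, and image cells on 1% agar, including clumps so that tangled chains are represented.
3. Repeat identically after five passages, to show which traits shift.
4. Enter the earliest results as the deletion's severity, with the passaged results and both passage numbers beside them.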